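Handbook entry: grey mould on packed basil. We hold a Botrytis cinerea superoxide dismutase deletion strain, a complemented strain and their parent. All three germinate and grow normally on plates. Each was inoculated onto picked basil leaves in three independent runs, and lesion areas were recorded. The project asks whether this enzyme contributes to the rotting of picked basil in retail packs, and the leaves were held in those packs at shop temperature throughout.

1. Check what the claim covers. Detached tomato leaves can hide detoxification defects that appear on attached leaves of other hosts, so general virulence claims need several hosts. Here, picked basil is itself the subject, and the usual single assay is right.
2. Divide lesion areas by the parent's mean within each run, because batches differ in susceptibility.
3. Compare strains, accounting for run and leaf, and check that complementation reverses any defect, which ties it to the gene.
4. Report the effect and its confidence interval for packed basil, since that is what you measured.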